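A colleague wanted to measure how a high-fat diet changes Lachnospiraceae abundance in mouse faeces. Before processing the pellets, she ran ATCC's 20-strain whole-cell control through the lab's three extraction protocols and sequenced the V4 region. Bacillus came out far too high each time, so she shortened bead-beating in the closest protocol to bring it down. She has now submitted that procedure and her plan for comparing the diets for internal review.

All three protocols overshot on the same genus in a single product. That ATCC preparation can inflate Bacillus severalfold under otherwise reliable methods, and gentler beating risks losing the Gram-positive Lachnospiraceae she wants to measure.

She should restore the original settings and run each protocol in duplicate on this control and another vendor's whole-cell mock. If only ATCC remains severely and consistently distorted, she should disclose it and select on the other mock before comparing diets. The excess is unexplained and thinly documented, so a second lot is worth testing.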